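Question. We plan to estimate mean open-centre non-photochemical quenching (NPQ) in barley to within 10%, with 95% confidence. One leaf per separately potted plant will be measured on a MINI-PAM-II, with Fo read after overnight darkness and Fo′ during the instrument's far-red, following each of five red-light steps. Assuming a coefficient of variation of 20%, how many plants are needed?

Model answer. Pseudoreplication is no concern, since every leaf comes from its own plant and pot. But replication only reduces random error, and this design changes an instrument setting in step with the condition being studied. Whatever that setting does to the signal recurs in every replicate.

Far-red is on for each Fo′ and off for each Fo, and on this model it can strengthen the measuring beam. Since the true fall in fluorescence is small, an inflation of just 2% could hide over a quarter of the NPQ when the apparent fall is 5%. More plants would merely narrow the interval around a low value.

About twenty plants suffice, provided this bias is dealt with first. At the experimental settings, measure an inert fluorescent standard with far-red on and off, and check a non-fluorescent blank for offsets. Divide far-red readings by the on/off ratio, then subtract photosystem I fluorescence from all readings. After each reopening, also record F′ immediately before a saturating pulse and Fm′ during it. Regress Fm/F′ − 1 on Fm/Fm′ − 1 leaf by leaf, and confirm that the slopes match the corrected open-to-closed NPQ ratios before averaging.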